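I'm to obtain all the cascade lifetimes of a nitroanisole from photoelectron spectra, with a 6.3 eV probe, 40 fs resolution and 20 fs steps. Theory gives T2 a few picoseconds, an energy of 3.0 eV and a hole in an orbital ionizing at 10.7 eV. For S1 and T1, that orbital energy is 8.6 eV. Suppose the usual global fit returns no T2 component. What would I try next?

The obvious worry is coarse sampling, but 20 fs steps could hardly skip over picoseconds. More troubling is that I'm following a population through several forms with just one way of seeing it. Whatever enters a form that doesn't respond drops off the books. In magnetic resonance measurements of red cell calcium, one calcium-carrying form of the indicator, probably protein-bound, flattens into the baseline, so a clean spectrum understates uptake.

T2 could be my uncounted pool, for a different physical reason. Its hole should survive ionization, putting the cost at 7.7 eV against my 6.3. The fit would then omit it, and I'd report too quick a cascade and perhaps reject a sound calculation.

Before calling T2 short-lived, then, I must allow that it is slow and its cation is unreachable. First I'll confirm every state's cation correlation at the relevant geometry, treating triplets separately from singlets. Next comes broadband transient absorption in hexane at the same pump wavelength, fitting spectral regions separately for a decay paired with a rise. Cooling can imitate that, so I'll repeat it in another solvent. If the step holds up, I'll seek extreme-ultraviolet time to measure it in the gas, since the hexane lifetime won't serve as a gas-phase value.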